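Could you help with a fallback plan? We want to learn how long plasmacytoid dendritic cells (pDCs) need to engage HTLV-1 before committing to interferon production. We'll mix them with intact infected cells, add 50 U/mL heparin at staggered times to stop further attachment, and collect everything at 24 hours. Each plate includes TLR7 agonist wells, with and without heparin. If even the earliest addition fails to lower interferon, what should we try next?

Most people would wonder whether heparin alters the pDCs' general responsiveness, but your agonist wells already cover that.

I would look at the form of your stimulus. You are borrowing a stop reagent suited to freely suspended particles and applying it to particles set in a cell-surface mesh. In that position they may be inaccessible, and a long, repetitive competitor can give nearby cells more to hold on to.

HTLV-1 sits in just such a mesh, its biofilm, and heparin probably ties this to the pDC. Your intended stop could thus be a boost. You might decide that commitment is almost instantaneous when engagement had never been interrupted.

Present in co-culture with intact infected cells, this dose of heparin raises contacts and interferon and leaves transmission detectably no different. The data are few, and don't cover your staggered additions, but I wouldn't count on more heparin to rescue the design. Nor would I turn to VEGF165, which reduces binding only of the free form of the virus.

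Try the envelope's receptor-binding domain, which does lower interferon in co-culture. Titrate it from time zero with 20,000 cells of each type, alongside untreated and heparin wells from the same donor. Image conjugates at 4–5 hours, read interferon at 20–24 hours, and give transmission its own assay if you need it. Begin the staggered series once the time-zero addition clearly inhibits.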